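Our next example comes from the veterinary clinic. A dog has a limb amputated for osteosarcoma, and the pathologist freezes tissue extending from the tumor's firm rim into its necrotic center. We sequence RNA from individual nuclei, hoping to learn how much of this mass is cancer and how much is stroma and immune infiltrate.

Remember that this tissue was dying before surgery. Its nuclei can carry abundant mitochondrial RNA, so the familiar 5% filter could throw away much of the cancer you came to count. Set the limit around 50% instead, then cluster and examine the mitochondria-rich group separately. Does it contain recognizable lineages and tumor copy-number changes? Does neighboring tissue stain for cleaved caspase-3? Keep what that evidence supports, and discard gene-poor clusters with no identity. The ceiling is borrowed from limited human thyroid work, so calculate the dog's cell proportions with and without those nuclei.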